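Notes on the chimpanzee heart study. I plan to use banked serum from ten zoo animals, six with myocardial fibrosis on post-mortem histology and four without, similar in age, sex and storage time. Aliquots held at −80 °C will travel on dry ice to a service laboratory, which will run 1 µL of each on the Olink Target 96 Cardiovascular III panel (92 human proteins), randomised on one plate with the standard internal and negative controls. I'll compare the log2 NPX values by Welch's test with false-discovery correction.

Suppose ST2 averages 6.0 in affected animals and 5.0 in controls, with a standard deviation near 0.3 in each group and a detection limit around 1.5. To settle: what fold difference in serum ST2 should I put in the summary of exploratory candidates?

NPX is a relative measure on a log2 scale, so a difference of 6.0 − 5.0 = 1.0 corresponds to a twofold ratio of geometric means. The question is whether that signal ratio fairly represents serum ST2.

The antibodies were raised against human proteins, and each assay needs two of them to bind, so an altered chimpanzee epitope could weaken or abolish a signal. Human and chimpanzee proteins are typically about 99% identical, however, and ST2 here lies 3.5 to 4.5 log2 units above the detection limit, roughly 11 to 23 times that level. It is evidently being detected. Any reduction in binding shared by all the animals would subtract about the same amount from both means and leave the difference intact. Distortion would require something like an epitope variant that happened to track fibrosis, which nothing here suggests. Failed recognition could hide other candidates on the panel, but that does not alter this one.

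Compression near background or saturation could also make one NPX unit differ from a true doubling. Background is only a small fraction of these signals, and there is no indication of saturation, so any correction is probably small beside the sampling uncertainty. The standard error of the difference is 0.3 × √(1/6 + 1/4), or about 0.19. With around seven Welch degrees of freedom, the 95% interval is roughly 0.54 to 1.46 NPX. The unadjusted p value is about 0.002, and whether it survives correction across 92 proteins depends on the other results.

The summary should list ST2 as approximately twofold higher in affected animals (difference 1.0 NPX, unadjusted 95% interval roughly 1.5-fold to 2.8-fold), with the adjusted p value alongside, described as a relative measurement on a human-protein panel.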